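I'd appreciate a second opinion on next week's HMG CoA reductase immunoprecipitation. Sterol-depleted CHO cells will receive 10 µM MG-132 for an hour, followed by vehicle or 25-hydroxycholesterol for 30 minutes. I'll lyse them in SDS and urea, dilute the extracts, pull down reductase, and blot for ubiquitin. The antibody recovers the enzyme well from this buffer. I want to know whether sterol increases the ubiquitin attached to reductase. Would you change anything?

Keep MG-132 in both arms. It would concern me if you were searching for binding partners, because there is limited evidence that it can weaken a real association even while bait recovery improves. That kind of search calls for brief stimulation without the drug. You are denaturing the extract and measuring ubiquitin covalently joined to the bait, so your readout doesn't require a partner to stay bound. The inhibitor preserves exactly the molecules you want to see.

1. Treat the cells as planned, leaving MG-132 present throughout.
2. Add protease inhibitors and fresh 10 mM N-ethylmaleimide at lysis to limit proteolysis and deubiquitination. Avoid boiling, which can aggregate reductase.
3. Dilute the SDS to 0.1% or less and precipitate from equal amounts of protein. Include control IgG with sterol-treated extract.
4. Blot for ubiquitin and reductase, then divide the background-subtracted ubiquitin smear by the recovered reductase signal.

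A reproducibly higher ratio with sterol, together with a clean IgG lane, supports sterol-stimulated ubiquitination. You don't need inhibitor-free arms for that conclusion.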